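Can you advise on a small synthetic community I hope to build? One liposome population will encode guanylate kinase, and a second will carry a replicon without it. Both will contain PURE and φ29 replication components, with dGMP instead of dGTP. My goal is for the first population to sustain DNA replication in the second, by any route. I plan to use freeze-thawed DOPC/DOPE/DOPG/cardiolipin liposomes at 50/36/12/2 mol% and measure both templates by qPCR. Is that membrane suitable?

Make both populations with the membrane you have chosen. In those liposomes, kinase producers support substantial replication of separately encapsulated kinase-free DNA, which is exactly your goal.

The same behavior is a problem when the goal is to select the kinase gene, because helping competitors erodes its advantage. For that purpose I would use fresh membranes containing 30 mol% cholesterol. You want the recipients to benefit, so you have no reason to shift the balance toward the producers.

Load and freeze-thaw the populations separately, then combine them 1:1. Incubate a sample of recipients alone in parallel, and keep DNase in the external solution of both samples. Use template-specific qPCR to divide final recipient copies by initial copies. Extra amplification in the community demonstrates the support you are after. Expect the producers to amplify more than the recipients.

Nucleotide leakage is the probable route, with fusion or transient rupture also possible, and any of them meets your stated aim. Go ahead with the 50/36/12/2 mixture.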